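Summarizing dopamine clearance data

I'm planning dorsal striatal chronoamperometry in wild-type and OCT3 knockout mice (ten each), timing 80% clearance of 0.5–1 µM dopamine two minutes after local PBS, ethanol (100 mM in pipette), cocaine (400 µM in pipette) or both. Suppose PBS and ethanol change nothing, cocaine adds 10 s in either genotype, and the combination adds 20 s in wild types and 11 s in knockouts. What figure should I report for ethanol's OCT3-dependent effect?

Timing clearance by chronoamperometry relies on a signal dominated by applied dopamine and a decay sensitive to uptake. Dorsal striatum is the classic tissue for the method and meets both conditions. The knockout could differ, however, if lifelong OCT3 loss altered dopamine transporter function or left clearance so close to diffusion-limited under cocaine that no further slowing could appear. The equal 10 s cocaine responses argue against substantial compensation, and a ceiling is unlikely with a modest delay from locally applied cocaine that has been diluting for two minutes.

Ethanol might also affect the electrode or tissue nonspecifically. Such an artefact would have to appear only with cocaine and almost only in wild types, which is implausible given the unchanged ethanol and PBS controls.

Ethanol adds 20 − 10 = 10 s beyond cocaine in wild types and 11 − 10 = 1 s in knockouts. The figure to report is therefore about 9 s of OCT3-dependent prolongation of 80% clearance time in the presence of cocaine, with no detectable effect of ethanol alone. Its confidence interval should come from the genotype-by-treatment interaction comparing cocaine with the combination. This shows dependence on OCT3 without establishing that ethanol binds it directly.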